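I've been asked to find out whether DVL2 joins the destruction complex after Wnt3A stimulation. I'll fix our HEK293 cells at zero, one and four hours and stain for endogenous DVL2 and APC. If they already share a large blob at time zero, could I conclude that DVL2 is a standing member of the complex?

That wouldn't be enough. These cells harbor adenoviral E1B-55k, which collects DVL2, APC, AXIN1 and tankyrase into large perinuclear bodies, with or without Wnt3A. I can't judge a blob by where it sits, and labs' results are mixed, so I'll co-stain ours for E1B-55k. I'll also rerun the time course after 72 hours of E1B-55k or control siRNA at 40 nM, with a blot for depletion. I expect co-stained blobs that mostly dissolve. If so, I'll settle DVL2 membership by running the same time points in an E1B-55k-free line.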